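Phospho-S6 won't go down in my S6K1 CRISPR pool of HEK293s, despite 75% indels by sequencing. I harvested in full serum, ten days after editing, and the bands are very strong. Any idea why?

Most likely S6K2 is maintaining phospho-S6, as it can even in complete S6K1 knockouts. In order, I'd consider these causes:

1. S6K2 is covering the loss, so knock it down with siRNA.
2. S6K1 remains in unedited cells and those with in-frame indels. Blot total S6K1, and re-edit or clone if much persists.
3. Serum drives RSK phosphorylation of Ser235/236, so probe Ser240/244 instead.

To separate them, starve parental and edited cells overnight, with and without S6K2 siRNA, then give 100 nM insulin for 30 minutes. Include a 100 nM rapamycin pretreatment, which should abolish Ser240/244 phosphorylation. Load less lysate, too, since saturated bands hide partial drops. For a more S6K1-selective readout, try Rictor Thr1135.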